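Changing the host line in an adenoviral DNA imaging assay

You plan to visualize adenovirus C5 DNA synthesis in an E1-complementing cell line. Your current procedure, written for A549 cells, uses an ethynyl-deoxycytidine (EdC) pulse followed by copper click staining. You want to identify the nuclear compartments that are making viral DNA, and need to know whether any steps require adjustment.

**What to expect:** In HEK293 and HER911 cells, the viral DNA replicates but EdC produces no usable image of it. The reason is unconfirmed, though poor activation of EdC by cellular enzymes is one possibility.

**Solution:** For either line, change directly to 5-vinyl-2′-deoxyuridine (VdU) with acridine orange–6-methyl-tetrazine (AO-6MT). Obtain this particular intercalating dye, because detection fails with the conventional tetrazines XFD488-6MT and 5-TAMRA-6MT.

1. Plan the channels. Acridine orange overlaps with GFP, so choose other markers that are spectrally separate.
2. Infect cells on coverslips, reserving one to receive no VdU.
3. At 16 hours after infection, add VdU to 50 µM.
4. At 20 hours, fix and permeabilize. Extended AO-6MT treatment stalls replication in live VdU-labeled cells.
5. Immunostain viral DNA-binding protein (DBP) to locate replication compartments.
6. Make a fresh 50 µM solution of AO-6MT in PBS.
7. Stain all coverslips for 4 hours at 37°C, which is twice the time needed for copper click.
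8. Wash, image, and compare the signal in DBP compartments with that on the reserved coverslip.

**For a line other than HEK293, HER911, or A549:** Find out whether it shares the problem before choosing a label. This comparison reveals a labeling failure but does not explain it.

1. Pulse parallel infected coverslips with 2.5 µM EdC or 50 µM VdU for 4 hours while the virus is replicating.
2. Add no-analog controls and a positive control of infected A549 cells given EdC.
3. Fix, permeabilize, immunostain DBP, and perform the click stain appropriate to each analog.

When both labels are absent, verify infection, timing, and staining, and rerun the comparison. When EdC in the compartments is well above background, continue with EdC. When VdU alone labels them and the A549 control is positive, adopt VdU with AO-6MT.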